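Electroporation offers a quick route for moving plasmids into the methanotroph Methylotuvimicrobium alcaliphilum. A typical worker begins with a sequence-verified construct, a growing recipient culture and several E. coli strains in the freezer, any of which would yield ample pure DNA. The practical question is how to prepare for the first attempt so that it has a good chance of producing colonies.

Grow the plasmid in a Dam⁺ Dcm⁺ strain, such as TOP10 or DH10B. Avoid JM110 and INV110, which lack both methylases, and BL21, which lacks Dcm. Remake stocks of unsuitable or unknown origin before adjusting the pulse. Purity and correct sequence are insufficient, because DNA missing Dcm methylation can give no transformants, possibly through cutting by the recipient. The evidence is slim and should not be generalized to other methanotrophs. To check it in your strain, electroporate equal amounts of one plasmid carrying both marks, Dam only and neither.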